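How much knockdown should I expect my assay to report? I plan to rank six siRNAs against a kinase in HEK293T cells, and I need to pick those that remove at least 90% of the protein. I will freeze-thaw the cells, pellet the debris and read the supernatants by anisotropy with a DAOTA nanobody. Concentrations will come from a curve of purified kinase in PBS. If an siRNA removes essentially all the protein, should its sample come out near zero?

Your standards are in PBS, while your samples are in lysate that has only been spun. With DAOTA nanobodies, HEK293T freeze-thaw lysate keeps a high background anisotropy after centrifugation, probably from dissolved DNA and RNA. Your curve will interpret that as kinase, so even complete knockdown can look partial and a good siRNA could miss your cutoff. Subtracting a lysate blank corrects the offset but won't restore any signal window lost to it.

Sort out the preparation before ranking anything:

1. Put 1.5 × 10^7 cells through three rounds of freezing and thawing in 300 µL PBS, pH 7.2, plus 5 mM MgCl2, Triton X-100 and protease inhibitors.
2. For the pilot, split this into an iced tube, a warm tube without enzyme, and a warm tube with 2 µL UltraNuclease per 10^7 cells. Both warm tubes get 1.5 hours at 37 °C.
3. Spin them for 20 minutes at 4 °C and 20,000 × g.
4. Read an irrelevant nanobody bearing DAOTA in the three supernatants and in PBS.

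Expect the full treatment to read lower than the iced tube, though perhaps still above PBS. A fall that needs enzyme implicates nucleic acids, and a matching fall without it implicates the incubation. If nothing falls, check whether digestion failed, then consider other viscous cell contents, optical background or nonspecific binding.

Next, blot the iced and treated samples to make sure the kinase survives warming. Give every siRNA sample and the nontargeting control the full treatment, and build the standard curve in treated, kinase-free lysate of the same concentration. Use that lysate to set the detection limit too.

Calculate percent knockdown as 100 × (1 − sample concentration / nontargeting control concentration), reporting undetectable samples as bounds. Apply your 90% cutoff once the assay can quantify a tenth of the control level.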